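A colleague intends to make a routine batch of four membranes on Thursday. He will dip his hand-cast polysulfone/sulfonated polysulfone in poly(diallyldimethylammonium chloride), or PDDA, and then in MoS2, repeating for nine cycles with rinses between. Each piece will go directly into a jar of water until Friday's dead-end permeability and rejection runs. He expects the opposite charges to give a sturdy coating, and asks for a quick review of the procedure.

Wet-assembled MoS2 multilayers on this support can partly come away in water unless they are dried first, opposite charges notwithstanding. Friday's readings could thus include uncovered patches. A short drying largely prevents this, but takes about 40% off the permeability of a PDDA film. PDDA-functionalized reduced graphene oxide needs the same drying and loses only about 20%. He should substitute that polycation and put the four finished pieces at 60 °C for 10 minutes, removing them while the support still holds some moisture, before they go into the jar.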